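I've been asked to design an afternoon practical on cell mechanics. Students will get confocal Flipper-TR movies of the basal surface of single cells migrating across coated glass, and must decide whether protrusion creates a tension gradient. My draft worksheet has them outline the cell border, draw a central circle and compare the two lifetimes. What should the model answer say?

My worksheet could give a "yes" even for an actin-arrested cell, since the outermost 1–2 µm has a high lifetime without protrusion. Students need to look for the much longer decline, stretching over 10 µm behind the front.

I'll have them graph lifetime inward from both protruding and retracting borders. Where both show the rim and only the protruding trace continues down, they'll try fitting a slope from 2–3 µm to 10–12 µm, shifting these provisional bounds to suit their traces. The model answer will rest on whether that decline continues past the rim.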